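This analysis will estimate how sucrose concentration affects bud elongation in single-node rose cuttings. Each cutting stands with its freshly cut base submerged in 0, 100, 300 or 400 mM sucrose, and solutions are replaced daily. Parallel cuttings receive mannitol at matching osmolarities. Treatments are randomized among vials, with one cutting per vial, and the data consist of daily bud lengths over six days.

All concentrations will be analyzed together as assigned. Nominal doses of 300 mM or more become doubtful when sugar must travel along a cotton wick, where it can crystallize before reaching the plant. Here the cut tissue sits directly in liquid, so that loss cannot occur, and the upper doses need no exclusion or different route. We will model six-day elongation against concentration, solute and their interaction, taking the vial as the experimental unit. Differences between sucrose and matched mannitol will be reported with confidence intervals, and conclusions will apply to cuttings under the lighting used.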